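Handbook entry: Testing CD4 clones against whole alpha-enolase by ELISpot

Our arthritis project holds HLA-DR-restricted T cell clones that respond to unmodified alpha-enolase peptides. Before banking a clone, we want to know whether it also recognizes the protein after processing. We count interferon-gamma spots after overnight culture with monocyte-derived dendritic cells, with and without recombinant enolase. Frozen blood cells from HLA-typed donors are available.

1. Plate clone alone, presenters alone, a peptide control and an irrelevant clone, to establish background and responsiveness.
2. Split both unfed and enolase-fed cultures between anti-HLA-DR and its isotype, each at 10 µg/mL. The unfed pair matters most. Dendritic cells make enolase and may already display it, so an autoreactive clone can give a stimulation index near one.
3. Repeat with that donor's monocytes or blood mononuclear cells. These weaker presenters may leave room to see an effect of feeding.
4. Record two spot differences: fed minus unfed, and unfed with isotype minus unfed with anti-DR. Take cutoffs from replicate scatter and the irrelevant clone, so that noise is not scored.
5. Bank clones with a blockable gain on feeding. Also keep those with high, blockable unfed counts, and judge added enolase on the quieter presenters.
6. Before labeling the source endogenous, knock down enolase and try donors sharing only the restricting allele. Blocking also suppresses alloreactive and cross-reactive responses, and how often endogenous display explains high counts is unknown.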